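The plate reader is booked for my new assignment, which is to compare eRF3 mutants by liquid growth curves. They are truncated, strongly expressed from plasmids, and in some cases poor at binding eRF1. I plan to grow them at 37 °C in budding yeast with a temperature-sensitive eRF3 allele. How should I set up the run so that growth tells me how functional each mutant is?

I should add a host whose own eRF3 is depleted, verify that by blot, and run both hosts at 37 °C with wild-type and vector controls. The temperature-sensitive strain alone can undersell weak binders, perhaps through competition from inactivated eRF3, perhaps through their own heat sensitivity. Resident protein can also flatter mutants that self-assemble. Since labs report mixed results, I'll check every important mutant myself and repeat the depleted cultures at 30 °C. I'll call recovery only at 30 °C heat sensitivity, and settle disagreements at 37 °C in favour of the depleted host.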